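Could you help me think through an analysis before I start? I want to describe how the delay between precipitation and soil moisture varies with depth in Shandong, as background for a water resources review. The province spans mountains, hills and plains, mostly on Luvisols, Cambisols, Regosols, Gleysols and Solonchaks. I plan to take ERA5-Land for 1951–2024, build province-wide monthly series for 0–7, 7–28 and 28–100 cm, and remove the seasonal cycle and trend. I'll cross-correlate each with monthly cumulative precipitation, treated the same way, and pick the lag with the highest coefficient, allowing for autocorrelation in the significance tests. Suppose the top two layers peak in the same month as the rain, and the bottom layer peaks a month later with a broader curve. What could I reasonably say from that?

Picture a raindrop in the model. It enters the top 7 cm almost immediately, then evaporates or drains onward within hours to days. If it passes 28 cm, it joins a larger store that fills and empties over weeks to months. July rain therefore still registers there in August, whereas the surface has largely forgotten it.

Could pooling soils create that pattern? Water crosses sand faster than clay, but it enters both from above. To reverse the ordering, large areas would need deep layers that respond first, which is unlikely in a freely draining model without irrigation or groundwater. Pooling may broaden the curve and hide local differences, but your claim is regional.

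Monthly averaging matters more for wording. Rain falling late in July barely affects July's mean moisture, so a one-month peak reflects storage as well as travel.

You could reasonably say that, in ERA5-Land averaged over Shandong, moisture anomalies in the upper 28 cm track precipitation within the same month, while those at 28–100 cm respond most strongly about a month later and persist longer. That is consistent with infiltration and increasing soil moisture memory with depth. Present it as a modelled regional average, with any delay between the top two layers unresolved.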